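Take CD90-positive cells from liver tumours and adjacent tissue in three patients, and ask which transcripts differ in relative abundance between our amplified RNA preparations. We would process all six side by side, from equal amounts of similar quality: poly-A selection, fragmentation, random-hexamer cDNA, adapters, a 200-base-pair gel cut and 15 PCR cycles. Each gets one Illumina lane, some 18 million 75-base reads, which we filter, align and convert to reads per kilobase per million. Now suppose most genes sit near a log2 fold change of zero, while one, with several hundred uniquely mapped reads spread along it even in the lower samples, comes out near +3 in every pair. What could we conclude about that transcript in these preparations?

We might wonder whether library preparation or counting produced the difference. Priming, size selection and PCR do favour some sequences, but we are comparing the same transcript across identically handled samples, so those biases largely cancel. Several hundred reads give counting noise of roughly 5%, tiny beside an eightfold change, and their unique mapping and spread argue against mismapping or a local PCR pile-up. With most genes near zero, a normalisation shift cannot explain it either, and all three pairs agree. We can conclude that this transcript really is about eight times more abundant, relative to the other RNA, in the tumour preparations than in their adjacent counterparts.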